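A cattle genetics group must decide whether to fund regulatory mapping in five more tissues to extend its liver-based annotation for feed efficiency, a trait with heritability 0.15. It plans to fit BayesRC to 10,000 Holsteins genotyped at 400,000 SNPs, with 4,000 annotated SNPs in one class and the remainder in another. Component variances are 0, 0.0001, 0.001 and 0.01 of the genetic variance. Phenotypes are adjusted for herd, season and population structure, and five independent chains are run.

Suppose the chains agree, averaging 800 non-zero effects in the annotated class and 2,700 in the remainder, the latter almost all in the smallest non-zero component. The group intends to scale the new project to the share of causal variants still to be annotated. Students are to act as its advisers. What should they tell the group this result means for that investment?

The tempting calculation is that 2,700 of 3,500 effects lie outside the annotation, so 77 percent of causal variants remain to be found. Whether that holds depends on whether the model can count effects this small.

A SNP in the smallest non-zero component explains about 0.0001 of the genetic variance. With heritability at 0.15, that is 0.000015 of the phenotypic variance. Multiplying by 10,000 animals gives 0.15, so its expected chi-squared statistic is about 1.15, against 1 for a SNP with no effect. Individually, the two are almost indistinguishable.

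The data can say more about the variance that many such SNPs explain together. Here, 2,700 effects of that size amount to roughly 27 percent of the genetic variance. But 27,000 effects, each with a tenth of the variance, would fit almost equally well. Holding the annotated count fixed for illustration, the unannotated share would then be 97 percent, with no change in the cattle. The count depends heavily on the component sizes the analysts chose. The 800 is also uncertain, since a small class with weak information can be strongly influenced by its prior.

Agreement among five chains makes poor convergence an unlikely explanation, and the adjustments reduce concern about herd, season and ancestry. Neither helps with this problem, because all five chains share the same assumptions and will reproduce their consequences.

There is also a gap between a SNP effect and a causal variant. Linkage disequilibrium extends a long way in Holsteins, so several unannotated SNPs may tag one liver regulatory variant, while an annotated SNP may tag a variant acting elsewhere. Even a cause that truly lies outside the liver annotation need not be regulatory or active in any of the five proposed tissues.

The first of those possibilities could go a long way, so the advisers should ask what a complete annotation would produce. Unannotated SNPs outnumber annotated ones by 99 to one, and the data can barely distinguish a tiny causal effect from the same effect on a linked neighbour. The model might therefore place thousands of effects in the remainder even if it contained no causal variants. Those would be mostly the smallest effects, which are hardest to locate, just as in this table.

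The 2,700 could thus be misplaced liver signal, real missed signal or both, and they do not show that anything remains to be annotated. The group should hold the funding decision until it has calibrated the analysis. Using its own genotypes and classes, it should simulate replicate traits with heritability 0.15, placing every causal variant inside the annotation and then moving progressively more outside. Every scenario whose refit reproduces the observed table remains a candidate. If that includes the one with nothing outside, the new tissues must be justified on other evidence.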